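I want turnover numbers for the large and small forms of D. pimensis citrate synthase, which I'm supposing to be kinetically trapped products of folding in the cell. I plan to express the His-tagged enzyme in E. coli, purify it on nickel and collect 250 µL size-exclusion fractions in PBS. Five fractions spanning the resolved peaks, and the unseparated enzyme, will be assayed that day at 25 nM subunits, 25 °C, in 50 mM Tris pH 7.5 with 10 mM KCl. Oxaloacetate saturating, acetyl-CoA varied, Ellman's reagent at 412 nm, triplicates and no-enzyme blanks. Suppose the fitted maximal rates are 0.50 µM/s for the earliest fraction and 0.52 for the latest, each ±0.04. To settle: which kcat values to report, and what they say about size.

Turnover per subunit is the maximal rate divided by the subunit concentration. Dividing 0.50 and 0.52 µM/s by 0.025 µM gives 20.0 and 20.8 per second, each ±1.6. Using subunits puts assemblies of different sizes on the same footing.

The main risk is that the fractions interconvert after separation, or dissociate on dilution into low-salt buffer, so that both assays contain the same species. That would require nearly complete conversion within hours in PBS or minutes in the cuvette. Resolved peaks indicate that exchange is slow on the chromatographic timescale, and kinetically trapped forms, as supposed here, would not readily re-equilibrate on dilution. Same-day assays at 25 °C give little reason to expect otherwise. Cross-contamination should also be small between the outermost fractions of resolved peaks.

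A second possibility is that detection caps both rates at the same value. However, 0.5 µM/s corresponds to roughly 0.4 absorbance units per minute in a 1 cm path, which is readily measured. Ellman's reagent at usual concentrations captures CoA within seconds at pH 7.5, so it should not limit the steady rate.

The values to report are 20.0 ± 1.6 s⁻¹ per subunit for the large, earliest-eluting form and 20.8 ± 1.6 s⁻¹ for the small, latest-eluting form. Their difference is 0.8 ± 2.3 s⁻¹. On the stated premise of trapped forms, assembly size has no detectable effect on turnover per subunit under these conditions, although differences of roughly 20–25% or less remain possible if the quoted uncertainties are standard errors.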